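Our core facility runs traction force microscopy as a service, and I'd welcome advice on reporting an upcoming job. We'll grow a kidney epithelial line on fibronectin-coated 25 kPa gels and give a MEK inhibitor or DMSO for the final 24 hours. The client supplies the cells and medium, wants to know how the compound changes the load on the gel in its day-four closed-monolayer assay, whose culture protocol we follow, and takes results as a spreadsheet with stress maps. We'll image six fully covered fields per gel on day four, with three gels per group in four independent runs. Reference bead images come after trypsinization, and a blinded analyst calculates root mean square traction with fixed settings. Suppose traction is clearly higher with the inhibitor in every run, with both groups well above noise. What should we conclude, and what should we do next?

After 24 hours of MEK inhibition, your treated monolayers may contain fewer, larger cells than the controls, even though both cover every field. Packing, junctions and motility can all alter traction, so the increase need not mean that each cell's contractile machinery is more active. However, your client asked how the compound changes the load on the gel in its own day-four assay. Because dosing follows identical culture, any density change is part of that effect, and matching cell numbers would answer a different question.

It would be more serious if the groups were measured unequally. Trypsin might release one monolayer less readily, leaving residual strain in its reference images, but a retained sheet should be obvious during imaging, and I think it an unlikely explanation across four runs. A 25 kPa gel could make displacements too small to resolve, yet both groups are well above noise. Fully covered fields avoid unequal contributions from free edges, DMSO accounts for the solvent, and blinding with fixed settings leaves little room for analytical bias. Chance variation in gel stiffness is unlikely to favour the inhibitor every time.

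The remaining risk lies in the wording. Root mean square traction describes the magnitude of local stress passed to the substrate. Much of a monolayer's force is balanced between neighbouring cells, so calling the result increased contractility or monolayer tension would claim more than you measured.

You can conclude that 24 hours of the inhibitor increases root mean square traction relative to DMSO in the client's day-four closed-monolayer assay on these gels. Deliver the spreadsheet with fields averaged within gels and gels within runs, giving the effect and its confidence interval from the four paired runs, alongside stress maps on a common colour scale. No further experiment is needed for this job.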